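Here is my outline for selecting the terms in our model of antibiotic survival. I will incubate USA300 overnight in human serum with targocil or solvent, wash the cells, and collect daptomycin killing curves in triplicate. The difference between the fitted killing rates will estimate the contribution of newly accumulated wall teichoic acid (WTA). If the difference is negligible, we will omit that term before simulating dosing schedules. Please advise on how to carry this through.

The outline needs a different inhibitor and a direct WTA measurement before it can justify removing that term. Over 16 hours in human serum at 37 °C, USA300 roughly doubles its WTA without multiplying. Targocil at 128 µg/ml may inhibit partly, but it leaves D-alanylated WTA above the broth level, for reasons that are unknown. Your two arms could therefore have similar killing rates while both carry extra polymer, and every simulation would inherit a false zero.

Revise the experiment as follows.

1. Include tarocin A1 at 64 µg/ml throughout the serum incubation, and ideally tunicamycin at 128 µg/ml in a separate culture. Each completely prevents the rise in this system. Keep the solvent arm, and retain targocil only if you want to assess it too.

2. Save a sample of the starting exponential broth culture. Take viable counts before and after serum exposure, ahead of any daptomycin.

3. Extract WTA from equal cell numbers of the broth sample and every serum arm. Run the extracts on a 20% native polyacrylamide gel, stain with 1 mg/ml alcian blue, and measure their D-alanine enzymatically.

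4. Confirm that serum alone raised WTA, since otherwise there is no increase to model. For each drug, calculate (inhibitor − broth)/(serum − broth). Accept the block when this is near zero and counts have not fallen.

5. If targocil leaves WTA high while tarocin A1 does not, targocil is insufficient at that dose. If both leave it high, neither is validated, and you need an inhibitor that passes before fitting this contribution.

Label the term as the effect of the serum-induced increase, because the broth level of WTA remains and may still influence survival. Omit it only if killing is unchanged in an arm that passes the check.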